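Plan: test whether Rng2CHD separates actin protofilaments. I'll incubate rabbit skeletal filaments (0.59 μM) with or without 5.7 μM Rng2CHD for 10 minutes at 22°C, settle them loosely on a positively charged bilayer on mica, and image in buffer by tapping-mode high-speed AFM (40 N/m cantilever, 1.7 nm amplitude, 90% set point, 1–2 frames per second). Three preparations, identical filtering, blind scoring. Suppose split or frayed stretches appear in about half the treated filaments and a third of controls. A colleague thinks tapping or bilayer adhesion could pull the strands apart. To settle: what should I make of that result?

Tapping AFM senses height by striking the sample on each oscillation, and the force depends on cantilever stiffness, amplitude and set point. High-speed imaging of actin normally uses levers of about 0.1–0.2 N/m, keeping forces to roughly tens of piconewtons. Mine is 200–400 times stiffer. Even at 1.7 nm amplitude and a 90% set point, a rough estimate puts the force in the nanonewton range, ample to disrupt the noncovalent contacts between actin subunits. At 1–2 frames per second, each stretch is struck again and again.

The controls point the same way. Untreated actin should be almost entirely intact double helix, so fraying in a third of filaments means that the procedure is doing substantial damage. Loose adhesion to the bilayer is the less likely cause, although it could hold strands apart once they have been split.

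Sharing the procedure between groups does not rescue the comparison. Bound Rng2CHD could change filament height, adhesion or resistance to the tip, raising damage from a third to a half without separating any strands in solution. Blind scoring and identical filtering cannot distinguish those possibilities. With three preparations, the difference may also be within ordinary variation.

My colleague's concern therefore stands. I could not conclude that Rng2CHD separates protofilaments. At most, a reproducible difference would suggest that treated filaments are more easily damaged under these conditions.

I'll confirm the spring constant, switch to a lever of about 0.1 N/m, and require bare filaments to remain intact over repeated scans before comparing groups. I'll score the first frames of fresh fields, check whether splitting grows with scan number or force, and reduce the bilayer charge if controls still fray. Splitting that is specific to treated filaments from the first gentle scan, and also visible by cryo-EM, would support separation by the protein.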